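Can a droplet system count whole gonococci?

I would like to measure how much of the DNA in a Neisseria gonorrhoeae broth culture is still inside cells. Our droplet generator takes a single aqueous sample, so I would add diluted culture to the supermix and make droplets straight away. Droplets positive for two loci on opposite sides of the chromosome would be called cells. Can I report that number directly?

Two distant loci mark a cell because they travel together while it stays whole. PCR reagents lyse gonococci, so some of yours may well break before the droplets form, leaving too few cells and too much free DNA. Hurrying reduces the contact without eliminating it, although a short exposure could prove harmless.

Some chips let you load cells, then mix, then oil, but your single inlet rules that out. Add the cells last, plate the same suspension in replicate, and compare dilution-corrected concentrations. Report the droplet counts as cells only once they agree with the plates.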